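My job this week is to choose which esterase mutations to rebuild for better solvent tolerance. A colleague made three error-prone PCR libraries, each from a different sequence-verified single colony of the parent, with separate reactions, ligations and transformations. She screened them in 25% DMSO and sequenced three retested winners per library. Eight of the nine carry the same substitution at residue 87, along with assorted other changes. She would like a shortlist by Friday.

Eight out of nine makes residue 87 the obvious lead. Can I take that count at face value? Recurrence misleads when all the winners descend from one library in which a minor template variant or early PCR error became common before screening. In that case I would need unscreened clones to learn the starting frequency.

Here, though, there were three template colonies and three separate builds. With only three winners taken from each, the eight carriers must span all three libraries. A chance takeover in one tube would not reach the other two, and the same accident happening three times is a poor explanation. I can read this recurrence in the ordinary way, as evidence of selection, and I won't delay the shortlist for extra sequencing.

Residue 87 goes at the top. Below it I'll list any other substitutions that fall close together, and I'll look at what the ninth winner carries. To find the size of the benefit, I'll introduce the 87 change alone into the verified parent, transform fresh cells and assay mutant and parent side by side in 25% DMSO.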